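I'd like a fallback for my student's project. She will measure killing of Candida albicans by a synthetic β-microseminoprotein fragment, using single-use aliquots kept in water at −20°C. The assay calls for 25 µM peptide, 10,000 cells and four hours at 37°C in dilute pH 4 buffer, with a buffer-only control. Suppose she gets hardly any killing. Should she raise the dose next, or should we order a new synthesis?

Both options assume that weak activity means too little intact material. But a reagent can be present in full and switched off by something it has bound. A higher dose or a replacement may then work without telling you what was wrong with the original.

This fragment is inhibited by calcium, and picking up traces of it is probably why frozen stocks can go quiet. Acidic buffer with no calcium in the recipe doesn't prevent that result. If a new synthesis killed well, you would conclude that the old one had degraded, and might discard aliquots that were still usable.

Her first fallback should be EDTA, which can bring killing back in stored peptide. Have her premix the two to give 25 µM each in the assay, and run this in replicate beside peptide alone, buffer alone and 25 µM EDTA alone, all at the same volume and pH. The deciding comparison is between the premix and EDTA alone, as that allows for any harm the chelator does to the yeast. If you can borrow active peptide of the same sequence, include it with EDTA too.

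Recovery may be partial, and EDTA won't mend degraded peptide. If killing stays poor, she should try a twofold molar excess with its own control. Write off the lot only after repeated failures in runs where the active peptide kills and the chelator by itself is harmless.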